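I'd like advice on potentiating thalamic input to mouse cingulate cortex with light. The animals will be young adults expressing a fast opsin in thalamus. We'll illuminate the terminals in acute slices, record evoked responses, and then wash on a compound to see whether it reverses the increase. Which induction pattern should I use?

Choosing a published pattern means trusting it to work in your conditions, and that trust can fail when the preparation changes. Slice protocols have a mixed record across labs in awake mice, and need checking there. Orbitofrontal responses in dorsomedial striatum, for example, can ignore theta-burst and 5 Hz, yet drop steeply after minutes of 60 Hz.

You are making no such move, since you'll work in slices, at a synapse where optical theta-burst is known to potentiate. There's no call for a protocol screen. Take a stable baseline, deliver theta-burst with 100 Hz bursts to the terminals, and read the increase from your recording as usual before adding compound or vehicle.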